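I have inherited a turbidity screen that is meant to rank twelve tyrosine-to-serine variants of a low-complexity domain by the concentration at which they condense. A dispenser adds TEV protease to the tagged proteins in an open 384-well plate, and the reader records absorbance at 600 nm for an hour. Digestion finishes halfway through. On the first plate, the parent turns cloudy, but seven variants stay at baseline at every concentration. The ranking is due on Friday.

My worry is that the reader stops just half an hour after digestion does. These substitutions should weaken self-association, and weak constructs can take 10–12 hours to start condensing, probably because they nucleate slowly. Absorbance cannot detect droplets that have yet to form, any more than a microscope can. I will log those seven as "no turbidity at one hour, threshold undetermined," with no rank or lower limit.

The open plate has been evaporating, so I need a new one. I will concentrate the weak variants while tagged, aiming for at least 300 µM, add protease, and apply an optical seal at once. A parallel digest will confirm cleavage. With the temperature fixed, I will compare every variant and the parent at 16 hours.

The half-day guideline comes from a narrow set of proteins, so I will read again at 24 hours and continue if more dilute wells turn cloudy. Aggregates scatter too, so I will check for round droplets. Then I can rank apparent thresholds, each bracketed by neighboring clear and cloudy wells.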